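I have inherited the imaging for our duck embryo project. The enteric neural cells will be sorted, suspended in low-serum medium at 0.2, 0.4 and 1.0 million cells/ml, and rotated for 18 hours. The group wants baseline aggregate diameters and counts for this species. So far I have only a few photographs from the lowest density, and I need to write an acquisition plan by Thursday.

These aggregates form as a nearly fixed stock of cells is shared among clusters. Neurons move inward, and the crest cells outside make a surface that sticks poorly. That restricts growth, but it needn't produce one standard size. Crowding might start many clusters that use up the free cells and then barely fuse, although that explanation is untested.

In quail, size is about level from 0.17 to 0.5 million cells/ml and drops beyond that. I'll therefore prepare for my top density to give the smallest aggregates, and more than five times the bottom count. If diameters were a quarter smaller, with volume, packing and incorporation unchanged, I'd get 5/0.75³, or nearly twelve times as many.

I'll choose the objective on the densest sample, trying 20× phase contrast first. My field number will be 50 divided by the sparsest sample's count per field, rounded up. Totals will need full tiling.

I'm borrowing from one laboratory's work on another bird, so I'll pilot both extremes in independent duck preparations and check that division is negligible.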